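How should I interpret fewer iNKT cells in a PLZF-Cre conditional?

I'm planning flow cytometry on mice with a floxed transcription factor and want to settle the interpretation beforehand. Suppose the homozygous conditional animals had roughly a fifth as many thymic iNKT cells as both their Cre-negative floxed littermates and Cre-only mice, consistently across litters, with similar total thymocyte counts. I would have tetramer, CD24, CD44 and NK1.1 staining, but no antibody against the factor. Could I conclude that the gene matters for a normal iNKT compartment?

A conditional knockout shows the consequences of whatever protein the cells have actually lost, which can be less than the genotype suggests. That causes trouble when the mice look normal. PLZF-Cre deletes Il2rb late and incompletely, for instance, leaving some CD122 and an intact thymic iNKT population, even though germline loss sharply reduces it. Anyone wanting to call a gene dispensable therefore needs protein measurements at each stage.

You are describing a clear defect, and it holds against Cre-only mice. Partial deletion can conceal a requirement, but it cannot create one. The Cre-only group accounts for effects of the driver, and the Cre-negative floxed group accounts for the unrecombined allele. The ordinary analysis answers your question without an antibody:

1. Match the groups for age, sex and genetic background, with the same Cre copy number in both Cre-positive groups. Process the genotypes together.
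2. Gate live singlets, then cells positive for TCRβ and loaded CD1d tetramer. Set the boundary with unloaded tetramer.
3. Multiply the iNKT fraction of live cells by the total live thymocyte count to get a number for each mouse.
4. Divide the cells into stage 0 (CD24 high), stage 1 (CD24 low, CD44 low, NK1.1 negative), stage 2 (CD44 high, NK1.1 negative) and stage 3 (CD44 high, NK1.1 positive). Report absolute counts, because losing one stage inflates the percentages of the others.
5. Compare log counts in the conditional group with each control group, allowing for litter or experiment day and correcting for the two comparisons.
6. Plot every mouse, and give fold changes with confidence intervals.

If the reduction comes out as you suppose, write that the gene is required for normal thymic iNKT numbers.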